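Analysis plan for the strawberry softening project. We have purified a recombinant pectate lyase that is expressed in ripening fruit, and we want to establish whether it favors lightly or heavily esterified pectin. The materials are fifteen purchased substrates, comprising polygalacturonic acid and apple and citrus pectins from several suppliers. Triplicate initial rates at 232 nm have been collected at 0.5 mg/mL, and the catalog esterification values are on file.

Chain length can predict lyase rates better than methylation does, so we will measure each product's number-average molecular weight (Mn) by size-exclusion chromatography and assay its degree of methylation (DM). Using standardized predictors, we will regress mean rate on DM, DM² and Mn, check that DM and Mn are not strongly correlated, and refit without each product in turn.

Because methylation often affects mainly Km, rankings can change with concentration. We will therefore fit saturation curves over 0.01–2 mg/mL for three similarly long pectins near 0, 55 and 80% DM. We will claim a preference only if both analyses agree.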